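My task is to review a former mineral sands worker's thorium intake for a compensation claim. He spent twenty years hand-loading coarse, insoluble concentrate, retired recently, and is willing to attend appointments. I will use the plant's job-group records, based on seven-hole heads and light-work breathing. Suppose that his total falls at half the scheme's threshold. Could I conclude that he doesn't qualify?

I would be deciding one person's case from measurements made around other people. Borrowed averages erase personal extremes and carry along any instrument bias. His heavy labour and the heads' poor collection of coarse dust both suggest an underestimate, so I might reject a valid claim.

Bioassay in this industry can imply three to four times the recorded intake, probably partly for such reasons. I can't assign him that multiple, but I must check his record against his body.

After confirming detectability, I'll request repeated 24-hour urine ICP-MS, with unexposed controls, and a lung count. I'll convert the net results using ICRP Type S predictions for his service and time since leaving. I'll also verify the sampler efficiency, job grouping and breathing rate behind his record before reassessing his total.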